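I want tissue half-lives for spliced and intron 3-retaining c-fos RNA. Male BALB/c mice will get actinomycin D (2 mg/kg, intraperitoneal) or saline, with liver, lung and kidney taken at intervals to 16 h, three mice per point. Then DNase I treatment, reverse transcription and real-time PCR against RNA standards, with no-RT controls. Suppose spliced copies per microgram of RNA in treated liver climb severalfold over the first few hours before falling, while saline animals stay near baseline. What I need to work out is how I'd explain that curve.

Let's start at the gene, because a decay curve assumes that its output stops at time zero. Our drug must leave the peritoneum, reach liver nuclei and bind DNA densely enough to block polymerase II. Much is taken up by other tissues or excreted. Ribosomal transcription is the most sensitive target, while a short gene like c-fos is comparatively hard to block. Meanwhile, this toxic dose causes DNA damage and tissue stress, both of which activate c-fos. Basal expression is so low that strong induction can outweigh partial inhibition. Tenfold induction with 70% inhibition, for illustration, still triples synthesis. Flat saline values argue against handling as the cause.

Next, the transcript is spliced or degraded. Existing intron 3-retaining RNA could feed our spliced pool after transcription stops, but that reservoir would have to be several times larger than the spliced pool and fall by a matching number of copies. That is unlikely, and our standards let us check. Mature c-fos RNA normally lasts only tens of minutes, so even preformed precursor would struggle to sustain hours of accumulation. The drug may stabilise the message, but stabilisation alone gives only a plateau.

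Then we extract, remove DNA and divide by total RNA. That denominator is mostly ribosomal RNA, which lasts days in liver. It would have to shrink by roughly two thirds within hours to fake a threefold rise, so we can dismiss it.

We should read the climb as drug-induced c-fos transcription escaping an incomplete block, perhaps helped by slower decay. The later fall mixes fading synthesis with degradation, so it gives no true half-life for either form. A rise in nascent RNA or summed copies of both forms would support this. For half-lives, we should use metabolic pulse-chase labelling with sampling over minutes, modelling precursor conversion and validating each tissue separately.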